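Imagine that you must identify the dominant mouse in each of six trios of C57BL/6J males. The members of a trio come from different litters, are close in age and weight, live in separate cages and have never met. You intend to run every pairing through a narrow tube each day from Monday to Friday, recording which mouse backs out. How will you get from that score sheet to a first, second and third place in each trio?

**1. Why are Friday's win totals not enough?**

Coin tosses would also give some mice more wins than others. In unfamiliar, separately caged males of this strain, a week or so of tube contests alone leaves ranks unstable, with pairs often swapping winners.

**2. What would justify assigning places?**

Hold two round robins a day for at least seven days, reversing the running order in the second, and track Elo ratings. Accept a trio once its ranks are identical for at least four successive round robins. To assess the protocol overall, compare rank stability and pairwise winner consistency across all six trios with simulated coin-toss contests.

**3. What should you do if a trio keeps changing order?**

Try resident-intruder encounters, after which ranks are steadier. Each pair meets once in each animal's cage for 30 minutes to 1 hour under dim red light. Watch for weight loss. Support for this approach is limited and findings differ between labs, so repeat the tournaments yourself, and assign places only if the trio passes.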